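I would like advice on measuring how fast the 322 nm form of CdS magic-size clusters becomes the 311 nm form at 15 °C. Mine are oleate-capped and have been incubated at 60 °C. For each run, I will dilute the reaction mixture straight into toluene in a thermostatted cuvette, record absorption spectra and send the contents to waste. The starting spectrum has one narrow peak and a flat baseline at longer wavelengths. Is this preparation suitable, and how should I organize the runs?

Your oleate preparation is suitable. The ligand becomes a concern when clusters are precipitated and washed to make powders, because purification can generate ordinary quantum dots that distort structural measurements. That is the reason to use phenylacetate for X-ray total scattering. Your clusters go directly from the reaction mixture into the cuvette, so they never meet that step. Proceed as follows.

1. Keep the synthesis and incubation the same for every batch. Incubate at 60 °C until the 322 nm absorption stops growing, typically about 20 hours, and avoid letting the stock stand cool before a run.

2. Equilibrate dry toluene in a capped quartz cuvette at 15 °C, verify the liquid's temperature and record a blank. Keep alcohol residues out, since they can favor the 311 nm isomer.

3. Add a small, fixed volume of stock, aiming for a peak absorbance below about 1. Mix and start the clock.

4. Record full spectra every minute or two initially, then lengthen the interval if the change is slow. The half-life could be under an hour or as long as a couple of days.

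5. Continue until the spectrum settles. A steady crossing point between the two bands supports a simple conversion of one form into the other.

6. Plot absorbance at 322 nm against time. Try fitting A(t) = A∞ + (A₀ − A∞)exp(−kt), where A₀ and A∞ are the initial and final absorbances. If the residuals show no trend, report the half-life as ln(2)/k.

7. Repeat with independent batches, and report the solvent, dilution and temperature with the rate.

These clusters do not behave identically in every laboratory, so use your first run to establish the timescale and confirm that the long-wavelength baseline stays flat.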